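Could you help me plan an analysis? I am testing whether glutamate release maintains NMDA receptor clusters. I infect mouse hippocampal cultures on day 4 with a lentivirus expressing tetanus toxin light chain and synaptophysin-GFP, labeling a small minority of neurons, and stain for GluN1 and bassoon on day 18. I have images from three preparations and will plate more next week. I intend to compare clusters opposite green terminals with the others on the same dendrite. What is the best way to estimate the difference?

A quick comparison of those clusters could suggest that release hardly matters even when it does. The toxin acts catalytically and can destroy VAMP2 at expression levels that leave GFP undetectable, so many of your supposed controls may be silent. A stricter cutoff cannot remove terminals that already look blank. The main fix is to take your controls from cultures containing no toxin.

1. Split next week's preparation into sister coverslips. On the same day, give half the toxin virus and half a matched virus expressing only synaptophysin-GFP, aiming for equally sparse labeling. Repeat across independent preparations.
2. In both groups, measure GluN1 only at synapses clearly contacted by a green terminal. This also matches any preference of the virus for particular neuron types.
3. Use receiving cells with no GFP in the soma or dendrites, to lower the risk of postsynaptic toxin.
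4. Stain parallel coverslips for bassoon and uncleaved VAMP2, and choose terminals with the VAMP2 channel hidden. Confirm the block by depolarization-evoked FM dye loading, including before synaptogenesis if you will make developmental claims.
5. Score the VAMP2-negative fraction among GFP-negative terminals in toxin cultures (q), green terminals in those cultures (s), and terminals in toxin-free cultures (b). The silent share of your original controls is f ≈ (q − b)/(s − b).
6. Compare the groups with coverslip as the treated unit and preparation as a block.
7. Compare overall activity, for example by calcium imaging. Separate networks can differ, so this design alone cannot prove a synapse-specific effect.

Your existing images will show roughly (1 − f) times the true difference, however many clusters you measure. The evidence for hidden silencing is qualitative and comes from one culture system, so your own f matters. If it is small, the neighbors are usable. Until then, treat a null as inconclusive, although contamination would not explain away a difference you do find.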